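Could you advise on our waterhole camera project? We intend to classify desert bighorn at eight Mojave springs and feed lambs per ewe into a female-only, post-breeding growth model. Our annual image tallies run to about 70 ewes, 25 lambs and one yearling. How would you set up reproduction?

One yearling is suspiciously few. Others, of both sexes, are probably being scored as ewes, diluting a ratio you would apply only to adults. Compare yearling tallies with the expected survivors of each previous lamb crop, allowing for camera coverage. Pooling recovers your lamb total provided both yearling sexes enter equally and the model's yearling share matches the images', though better forecasts aren't assured. If the gap recurs, calculate R = lambs / (ewes + all yearlings), give adult females R and yearling females 2R to cover the males, and halve both for daughters.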